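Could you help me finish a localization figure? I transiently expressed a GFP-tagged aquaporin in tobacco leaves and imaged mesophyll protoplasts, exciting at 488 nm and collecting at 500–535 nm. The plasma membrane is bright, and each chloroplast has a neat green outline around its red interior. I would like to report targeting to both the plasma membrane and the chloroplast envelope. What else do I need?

First establish that the outline is GFP. At your settings, chloroplast autofluorescence can form a green rim, even though chlorophyll peaks in the red. Image untransformed protoplasts with identical settings, then measure green-channel fluorescence lifetimes in expressing cells. Compare the rim with the labeled plasma membrane, typically 2–3 ns, and the chloroplast interior, usually shorter. Without lifetime hardware, unmix spectra using GFP and unlabeled chloroplasts as references. Test for envelope residence only if the rim carries GFP's signature. Meanwhile, report the plasma membrane and call the outline possible autofluorescence.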